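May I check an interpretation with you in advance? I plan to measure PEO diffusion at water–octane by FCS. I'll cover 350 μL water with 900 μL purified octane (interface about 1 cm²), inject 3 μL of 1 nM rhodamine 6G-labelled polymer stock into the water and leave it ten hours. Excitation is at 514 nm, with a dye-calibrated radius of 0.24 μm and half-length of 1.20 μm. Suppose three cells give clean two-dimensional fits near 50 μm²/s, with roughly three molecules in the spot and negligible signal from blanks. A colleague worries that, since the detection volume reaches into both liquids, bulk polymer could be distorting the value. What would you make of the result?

The colleague's concern can be sized by counting molecules. The injection supplies 3 fmol, or about 1.8 billion chains. If all remained in the water, their concentration would be roughly 9 pM. The effective detection volume is about 0.4 fL, half of it in water, giving roughly 0.001 molecules against the three observed. PEO is very poorly soluble in octane, so that side should contribute less still. At comparable brightness, bulk concentration would need to be around a hundred times higher even to supply a few percent of the signal.

The surface count provides a separate check. Complete adsorption over 1 cm² would give about 18 chains per μm², or roughly 3.3 in an effective spot area of 0.18 μm². The observation therefore fits adsorption of most of the polymer, as expected for PEO at this interface. Chains would be roughly 0.24 μm apart, far beyond typical coil dimensions of several to tens of nanometres, so crowding is unlikely.

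Delivery could be incomplete. The water is about 3.5 mm deep, and a bulk diffusion coefficient of roughly 50 to 100 μm²/s gives a depletion time of about 14 to 28 hours without mixing. Diffusion alone would deliver around half the chains in ten hours, while injection and slight convection would increase that fraction. This is compatible with an approximate count of three. In any case, the bulk estimate already assumed no depletion, and slow accumulation cannot affect a transit lasting about 0.3 ms.

The result is best read as lateral diffusion of dilute, adsorbed PEO at about 50 μm²/s. A value near that in bulk water is reasonable because both liquids have low viscosity. Dissolved polymer contributes roughly 0.03% of the observed molecules at most and needs no correction. An axial scan showing a peak at the interface and near-background counts on either side would demonstrate this directly.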